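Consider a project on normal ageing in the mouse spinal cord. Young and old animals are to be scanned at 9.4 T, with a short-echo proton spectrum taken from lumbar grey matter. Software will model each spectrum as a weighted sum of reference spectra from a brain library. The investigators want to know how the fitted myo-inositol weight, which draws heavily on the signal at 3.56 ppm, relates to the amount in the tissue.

Glycine also resonates there and is abundant in lumbar cord. Ignoring other signals, write the spectrum as

S = I·m + G·g + noise,

where m and g are the myo-inositol and glycine reference shapes scaled to unit length, I and G are their amplitudes, and r is the dot product of the shapes.

Fitting m alone gives an expected amplitude of I + rG, so extra glycine masquerades as myo-inositol. Fitting both removes that bias, but with noise variance σ², each estimate has variance σ²/(1 − r²), and their correlation is −r. The variance of their sum is only 2σ²/(1 + r). As overlap grows, the split deteriorates while the sum stays precise, even with flat residuals.

This matters in autoimmune encephalomyelitis, where fitted lumbar glycine in female C57BL/6J mice rises about 30% at peak disease, while myo-inositol is mostly unfittable and might also increase. That pattern cannot be assumed for ageing.

Therefore fit both age groups with and without glycine, checking residuals, uncertainties and correlation. Report the sum unless both groups separate reliably, and require histology before claiming gliosis.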